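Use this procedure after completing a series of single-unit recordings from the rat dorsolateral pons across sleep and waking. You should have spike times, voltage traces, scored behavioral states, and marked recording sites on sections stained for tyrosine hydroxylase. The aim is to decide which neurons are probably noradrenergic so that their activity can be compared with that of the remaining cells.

These data arise when an electrode picks up currents from a nearby neuron and its spikes are aligned and averaged. Ordinary biphasic spikes vary in length, with their phases scaling together. Noradrenergic-type spikes have a similar first phase but a late trough. Total widths therefore overlap, and requiring a notch can discard most of the cells you want.

1. Filter every recording identically, preferably at 0.3–3 kHz. Filtering changes shape, and the values below assume this band and glass electrodes.
2. Point the main peak upward and fix one definition of onset, because both measurements start there.
3. Measure D2 to the baseline crossing after the peak and D3 to the next trough. Compute D3/D2. This is the essential step, because division removes overall stretching and leaves the trough delay visible.
4. Plot D3 against D2 to check your landmarks. Ordinary spikes should hug a line with ratios near 1.5, and candidates should sit above it.
5. Make a histogram of the ratios while blind to state-related firing. Treat values above about 1.7 as candidates, shifting the boundary to your own gap, because the cutoff rests on little evidence and lacks independent validation. If no gap appears, make no split.
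6. Label candidates putative noradrenergic, with or without a notch, only where the site lies among tyrosine hydroxylase-positive neurons. Put all remaining cells in the other group, since shape alone overcounts.
7. Recalculate across states and firing rates, because faster firing can nudge the ratio upward. Reassign borderline cells to see whether your conclusion depends on them.
8. Look for regular waking discharge near 1 Hz, with an interval coefficient of variation no greater than 0.5, as supporting evidence. Never select on REM silence when testing for it, as that is circular.
9. Recalibrate for new nuclei, electrodes or filters, since the cutoff may shift. Use juxtacellular labeling when you need a definite identity.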